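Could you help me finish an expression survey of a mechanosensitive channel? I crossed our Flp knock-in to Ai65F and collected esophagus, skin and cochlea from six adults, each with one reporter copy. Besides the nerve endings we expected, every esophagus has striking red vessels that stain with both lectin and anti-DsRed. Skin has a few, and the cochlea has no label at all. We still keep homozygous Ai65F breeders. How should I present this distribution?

Treat the vessels as likely reporter background for now. Ai65F can express tdTomato without Flp in esophageal and other visceral vessels, and occasionally in skin. Your stains confirm the structure and the protein, but cannot tell you what switched the reporter on.

Start by breeding your Ai65F stock to wild-type mice to obtain single-copy controls. Take all three organs and use your existing staining and acquisition settings. This comparison matters most, particularly as the vascular evidence comes from just one laboratory.

Next, judge each cell type separately. Keep nerve endings that appear only with the driver. If vessels appear in both groups, write, "Vascular tdTomato also occurred without Flp and was excluded from the map." In situ hybridization could still reveal channel RNA there. If only driver-positive mice have red vessels, investigate present or developmental expression.

Finally, hold off on calling the cochlea negative, because labeling efficiency can differ severalfold between tissues. Detect the transcript at single-cell resolution in each organ and its sensory ganglia, and calculate the fraction of transcript-positive cells that are red. A low fraction makes missing label uninformative.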